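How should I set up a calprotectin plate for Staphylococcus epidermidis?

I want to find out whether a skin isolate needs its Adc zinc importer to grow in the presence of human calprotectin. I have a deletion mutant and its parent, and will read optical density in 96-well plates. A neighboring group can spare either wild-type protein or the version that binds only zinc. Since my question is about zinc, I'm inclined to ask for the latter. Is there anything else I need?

Best answer: Ask for the wild-type protein, because that is what your claim will be about. Compare mutant and parent over a range of its concentrations. If your isolate has a second zinc importer, include a strain lacking both, since a single mutant that grows normally may still have lost a backup.

The zinc-only version sounds like a tidier form of the same stress, but it leaves other metals available and can change the answer. In S. aureus Newman, at 480 µg/ml in a broth and buffer medium, an adcA mutant falls behind its parent with that version. With wild-type calprotectin it has no detectable defect, despite the protein having twice the nominal zinc capacity.

That discrepancy isn't established for S. epidermidis, so check before substituting. Run both strains alongside each other with each protein at the same partly inhibitory dose. Divide each OD by the strain's OD without protein, then divide mutant by parent. If the proteins give different ratios, your choice of reagent affects your conclusion. Give any variant data their own panel, and answer your question from the wild-type curves.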